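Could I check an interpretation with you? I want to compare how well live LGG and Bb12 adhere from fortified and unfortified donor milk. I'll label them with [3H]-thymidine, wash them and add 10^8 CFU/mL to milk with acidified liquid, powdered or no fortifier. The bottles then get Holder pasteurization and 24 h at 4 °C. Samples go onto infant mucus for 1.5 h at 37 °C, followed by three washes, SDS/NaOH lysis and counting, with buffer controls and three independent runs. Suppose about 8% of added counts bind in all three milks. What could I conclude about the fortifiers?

Let's follow the bacteria through the steps. We label them alive, add them to milk, and then Holder pasteurize the bottles at 62.5 °C for 30 minutes. Neither LGG nor Bb12 forms spores, so we should expect a kill of several logs. Any further loss during a day at 4 °C, which both normally tolerate well, is minor by comparison. Much of the tritium stays in the dead cells' DNA, and those cells can still stick to mucus, so the counts can look perfectly respectable.

Could we argue that heating cancels out because all three milks get it? That requires a fortifier to affect dead and live cells alike. But heat alters surface proteins, including adhesins, and can deposit milk proteins on the cells, to an extent that may vary with the fortifier's acidity and composition. A real difference among live cells could easily disappear. Buffer controls don't repair this: if unheated, they differ in both viability and medium, and if heated, they are dead too.

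So 8% in all three milks tells us only that we detected no fortifier effect on the binding of label from essentially heat-killed bacteria. We can't conclude that the fortifiers leave live adhesion unchanged. To test that, we pasteurize the milk first, cool it, and then add the fortifier and labelled bacteria. We should also plate samples after cold storage, especially from the acidified milk, to confirm that the cells reaching the mucus are alive.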